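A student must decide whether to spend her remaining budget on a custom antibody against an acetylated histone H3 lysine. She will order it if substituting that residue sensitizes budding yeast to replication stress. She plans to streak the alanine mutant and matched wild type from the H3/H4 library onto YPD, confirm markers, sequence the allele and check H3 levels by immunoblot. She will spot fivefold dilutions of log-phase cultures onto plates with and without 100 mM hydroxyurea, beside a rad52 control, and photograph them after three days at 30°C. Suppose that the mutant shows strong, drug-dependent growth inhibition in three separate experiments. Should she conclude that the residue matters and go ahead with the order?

Strong inhibition on hydroxyurea has several dull explanations that I can mostly set aside. General sickness would show on the drug-free plates, log-phase cultures limit differences in growth state, and rad52 confirms that the drug works. Sequencing excludes a mislabelled allele, while the immunoblot makes a gross shortage of H3 unlikely.

Could all that hold while the lysine is irrelevant? It could if the library isolate carries another change. Transformation and propagation can introduce mutations or chromosome imbalances, and many genes affect hydroxyurea tolerance. Marker checks and sequencing the histone would miss these, and three experiments on the same stock would faithfully repeat the effect. I think this is the less likely explanation, but it is cheap to exclude before spending the last of a budget.

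The larger gap lies between the residue and its acetylation. Alanine removes the positive charge, most of the side chain and every possible lysine modification. Sensitivity could therefore reflect a lost DNA contact, binding surface or methylation, leaving an acetyl-specific antibody with little to explain. Arginine is more informative because it keeps the charge while preventing acetylation, and glutamine roughly imitates the neutral, acetylated state. Neither is a perfect mimic, and both also prevent methylation, so they can improve her bet without proving the mechanism.

I would conclude that the residue probably matters, but hold the order for one further experiment: build fresh alanine, arginine and glutamine alleles in the matched parent and repeat the spotting. If the alanine phenotype returns, arginine is sensitive and glutamine grows better, the purchase is reasonable. If the phenotype disappears, or arginine behaves like wild type, she should keep her money, since acetylation there is unlikely to be needed for resistance. If all three are equally sensitive, the residue matters but acetylation remains unresolved. I am confident that ordering on the alanine result alone carries a real risk of buying the wrong reagent.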